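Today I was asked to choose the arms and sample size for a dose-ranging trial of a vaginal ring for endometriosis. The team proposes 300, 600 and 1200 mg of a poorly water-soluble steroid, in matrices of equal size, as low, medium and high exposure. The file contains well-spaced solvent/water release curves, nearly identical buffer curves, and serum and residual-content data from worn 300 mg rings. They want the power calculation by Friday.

The buffer curves are nearly identical across a fourfold loading range. If vaginal fluid also saturates, despite steady uptake into tissue, our three arms could receive essentially one dose. No sample size would rescue that comparison, and the solvent curves cannot reveal the problem.

So I need delivered doses before calculating power. If the worn rings remain mostly full and released much less than in solvent, my working assumption will be equal delivery in every arm. Buffer in a closed flask can mislead, and the clinical evidence for this ceiling is narrow, so I'll request residual assays after a short pilot with the stronger rings.

For each strength, I'll fit sink release with a burst and two exponential pools, freeze the amounts, and divide both rate constants by whichever (1 + γ) reproduces that strength's mean loss in use. Those separate inputs go into the pharmacokinetic model, and its exposure differences go into my power calculation.

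If delivery is flat, I'll propose testing loadings below 300 mg, watching for depletion before removal.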